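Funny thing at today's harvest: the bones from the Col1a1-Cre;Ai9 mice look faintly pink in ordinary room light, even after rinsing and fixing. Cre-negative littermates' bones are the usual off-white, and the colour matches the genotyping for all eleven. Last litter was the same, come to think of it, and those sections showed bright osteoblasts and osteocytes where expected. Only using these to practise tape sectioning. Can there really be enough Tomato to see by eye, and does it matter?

There really can be. Ai9 drives tdTomato from a strong CAG promoter, and the protein absorbs green light well enough to act as a visible pigment. With osteoblasts and osteocytes labelled throughout a pale tissue, pink bones are unsurprising, and the colour survives ordinary formaldehyde fixation. A match in all eleven mice, plus the expected pattern in the last litter's sections, leaves nothing to troubleshoot.

It won't affect how they cut, so go ahead. They're actually ideal practice material, because a quick look under the fluorescence microscope shows whether the osteoblast layer has stayed against the bone or torn away. To keep the signal, store them in the dark, stick to frozen embedding and an aqueous mountant, and avoid alcohols, heat and acid decalcification. Start with short exposures, since Tomato this bright saturates easily and can show up in neighbouring channels. A section from a Cre-negative littermate will show you how much is background.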